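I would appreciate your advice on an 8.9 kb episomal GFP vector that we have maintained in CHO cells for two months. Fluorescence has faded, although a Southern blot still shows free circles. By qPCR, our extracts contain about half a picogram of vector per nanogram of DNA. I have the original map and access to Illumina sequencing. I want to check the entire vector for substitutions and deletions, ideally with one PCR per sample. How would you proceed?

Use PrimeSTAR GXL with two closely spaced primers that face each other. Back-to-back outward primers would leave about 50 bases unreadable beneath the oligos. An inward pair looks as though it should give only a short fragment, yet with GXL it also amplifies the full circle, with little loss of efficiency. That product passes each primer site twice, so each has an internal copy.

1. Choose nonoverlapping sites in unique sequence, with the 5′ ends about 130 bp apart and roughly 85 bp between the 3′ ends.

2. Prepare 10 µL containing GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and 1 to 2 ng of extract. Also amplify a clonal vector stock, and include an outward pair as an amplification control.

3. Denature at 98°C for 30 seconds. Run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

4. Separate the products on 0.7% agarose. Expect bands at 130 bp and about 9.03 kb, and purify the larger. If it is faint, titrate the input and lengthen the extension.

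5. Sequence it, assemble de novo and merge the repeated ends into a circle. Remove terminal primer sequence. At each primer site, use only reads extending beyond that primer's 5′ end, because these represent the internal copy.

6. Map the reads back and examine sudden depth changes outside the overlap for deletions. Set your minor-variant threshold from the clonal stock. If its errors stay below 0.3% with bases above Q30, a 0.5% cutoff is reasonable.

Detection of mutations under the primers has not been directly tested, and the short fragment could introduce oligo sequence internally, so verify mixed calls there using flanking primers. Keep to this enzyme and spacing, since alternatives have not been compared and the mechanism is unknown. Rely on your Southern blot for circularity, because tandem integrants also give the long band.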